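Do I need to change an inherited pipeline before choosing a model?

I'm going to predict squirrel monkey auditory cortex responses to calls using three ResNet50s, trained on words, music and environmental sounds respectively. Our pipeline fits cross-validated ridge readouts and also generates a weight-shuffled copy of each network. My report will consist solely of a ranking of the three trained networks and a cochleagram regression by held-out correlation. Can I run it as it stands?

Best answer: Yes. The shuffled copies would matter if you subtracted their scores to measure what training adds. For a cochleagram-input ResNet50 predicting these monkeys' spiking, shuffling gives poorer predictions than default initialization, particularly on calls, so that subtraction flatters training. Your report only orders trained networks and a cochleagram model, and no untrained score enters that ordering. Rebuilding the controls could not move any entry up or down. Use the same folds and readout procedure for all four candidates, and run the pipeline as it is.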